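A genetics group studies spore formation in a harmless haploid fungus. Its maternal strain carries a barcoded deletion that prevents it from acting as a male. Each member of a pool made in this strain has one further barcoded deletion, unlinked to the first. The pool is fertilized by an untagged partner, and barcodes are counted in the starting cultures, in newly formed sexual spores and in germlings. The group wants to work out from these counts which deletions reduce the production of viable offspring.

Begin with one maternal nucleus. It holds one background barcode and one target barcode, so the background's share is 1/2. Fertilization adds no barcodes, and losing a whole fruiting body removes both kinds equally.

Meiosis then separates them into four equally frequent classes. Assume neutral targets, and let products carrying the sterility deletion have relative success v.

| Barcodes inherited | Relative contribution |
|---|---|
| Both | v |
| Background only | v |
| Target only | 1 |
| Neither | 1 |

Background copies total 2v and target copies total 1 + v. The background share is therefore

s = 2v/(1 + 3v).

At v = 1, s is 50%. At an illustrative v = 0.5, it is 40%, so a modest dip can conceal a large handicap. The starting cultures give 50% whatever v is, which explains why checking them alone cannot validate the strain.

The same concern applies to Plasmodium berghei crosses with Δnek4 males, where Δhap2 is favored because the Δmap2 share tends to become low and erratic in mosquitoes. That preference has limited support, and the fungus needs its own test:

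1. Pilot the cross through to germlings, sampling the input after selection has removed cells without a target barcode.
2. Calculate background reads over background plus target reads for every stage and replicate. Replace the maternal strain if the share falls or scatters well beyond the input replicates, and hold existing hits as provisional.
3. Size pools to the number of independent fertilizations, use about four replicates, limit subculturing, and distrust very rare starting mutants.
4. Divide each target's later frequency by its input frequency, using target reads alone as the total. This prevents inflation from background loss but leaves genetic interactions.
5. Verify that known defective mutants decline, check the pool's vegetative growth in a wild-type background, and confirm hits individually.

The derivation requires exactly two barcodes per mutant. Even then, a partner's intact allele can hide a defect, and DNA in a spore does not prove that it can germinate.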